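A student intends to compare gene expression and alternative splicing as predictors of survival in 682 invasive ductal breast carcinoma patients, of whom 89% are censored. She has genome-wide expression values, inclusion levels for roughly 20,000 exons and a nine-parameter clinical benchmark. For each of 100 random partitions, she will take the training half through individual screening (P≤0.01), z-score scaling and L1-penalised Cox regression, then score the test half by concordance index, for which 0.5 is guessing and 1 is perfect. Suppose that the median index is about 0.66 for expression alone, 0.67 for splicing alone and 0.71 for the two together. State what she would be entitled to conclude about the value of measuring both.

With 89% censoring, there are only about 75 deaths, or roughly 37 per training half, against tens of thousands of candidate predictors. Many features will pass screening by chance, so one might suspect that the combined model wins by fitting more noise. For that to inflate its score, however, the test outcomes would have to influence model building. Here screening, scaling and fitting all use the training half. Noise fitted there earns nothing on held-out patients and tends to lower concordance, so extra variables confer no automatic advantage.

She may conclude that expression and splicing predict survival about equally well, and that combining them gives modestly better discrimination in this cohort, by about 0.04–0.05, suggesting that they carry partly complementary information. The combined model correctly orders about 71% of comparable patient pairs, against 66–67% for either alone. She should report the paired differences across partitions, recognising that these reuse the same patients and leave the exact gain imprecise. Any claim of added clinical value would rest on the separate comparison with her nine-parameter benchmark.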